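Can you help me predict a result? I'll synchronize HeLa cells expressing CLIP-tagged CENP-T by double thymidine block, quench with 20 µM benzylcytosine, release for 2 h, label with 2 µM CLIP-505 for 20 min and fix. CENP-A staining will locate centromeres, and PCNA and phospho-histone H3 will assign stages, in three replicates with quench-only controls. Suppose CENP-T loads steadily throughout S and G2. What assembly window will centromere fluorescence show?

Let's draw the timeline. The double thymidine block holds cells at the start of S phase. We quench existing CENP-T, release for 2 hours, label for 20 minutes and fix. HeLa S phase lasts roughly 7 to 8 hours, with another 3 to 4 for G2, so we stop while the cells are still in early S.

Now suppose we conclude that CENP-T assembles in early S, with clean quench-only controls and three matching replicates. Working backwards, the step those controls cannot see is the choice of sampling time. They establish that the signal is new protein, but say nothing about hours we never observed. PCNA and phospho-histone H3 can only classify the cells present, which will be overwhelmingly early S. A few cells escaping synchrony would not represent the later stages reliably. This problem is essentially certain, because we miss roughly four fifths of the true window.

We should also ask whether there will be enough signal. We capture only about a fifth of the loading period, and some protein loaded then will come from the quenched soluble pool. Centromeres could therefore be faint, and a large soluble pool could even make us miss the loading altogether.

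We should expect weak centromeric fluorescence in PCNA-positive, early S cells, with almost no late S or G2 cells to score. That would look like an early S window, but it shows only that loading can occur then, and cannot tell us when it ends. To recover the true window, we should move the same quench, 2 hour chase and label to successive times after release, through about 12 hours, or apply it to asynchronous cells sorted by our stage markers. Steady loading should then give similar new signal across S and G2, with the asynchronous culture also providing a G1 comparison.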